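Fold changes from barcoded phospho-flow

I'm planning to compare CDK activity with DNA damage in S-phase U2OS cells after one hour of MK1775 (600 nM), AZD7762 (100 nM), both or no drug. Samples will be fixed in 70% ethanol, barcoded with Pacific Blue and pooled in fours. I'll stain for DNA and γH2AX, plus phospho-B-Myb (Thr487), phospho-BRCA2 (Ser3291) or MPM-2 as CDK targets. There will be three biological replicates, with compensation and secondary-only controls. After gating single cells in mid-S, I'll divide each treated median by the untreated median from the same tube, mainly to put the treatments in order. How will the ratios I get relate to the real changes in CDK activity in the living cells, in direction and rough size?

Let's trace the signal from kinase to median. Wee1 and Chk1 inhibition both reduce inhibitory CDK phosphorylation, and substrate phosphates turn over within minutes to tens of minutes. An hour is long enough to respond, yet short against an S phase of roughly eight hours, so we're comparing similar cells.

Could the antibodies be reporting something else? Constant nonspecific binding pulls ratios towards one without reordering them, and secondary-only controls capture only part of it. Reversing the order would take a substantial drug-dependent signal from another kinase, which is unlikely across three CDK-type readouts that agree.

Sites also fill up. As a rough illustration, if we start at 20% occupancy and triple kinase activity against constant phosphatase activity, we reach 43%, or 2.1-fold. Adding background equal to the original specific signal leaves about 1.6-fold. Near saturation, strong treatments could tie, but mid-S cells should have considerable headroom.

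So we can trust the direction and broad order, especially with pooled staining. We should expect modest increases, roughly 1.2- to 2-fold, that probably understate the real activity changes by a different amount for each antibody. We should rank within each marker, report relative substrate phosphorylation, and treat close values as ties.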